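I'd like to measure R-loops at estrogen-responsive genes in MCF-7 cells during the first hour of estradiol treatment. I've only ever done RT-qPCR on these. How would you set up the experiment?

I'd use DRIP-qPCR, which pulls down RNA:DNA hybrids with the S9.6 antibody and ends in familiar qPCR.

- Grow cells for three days in phenol red-free medium with charcoal-stripped serum. Add 10 nM estradiol and harvest at 0, 15, 30 and 60 minutes, with a 60-minute vehicle control and three biological replicates.
- Lyse in SDS/proteinase K, extract gently with phenol-chloroform and restriction digest, avoiding RNase A.
- Save input, then incubate 4 µg DNA with 10 µg S9.6 overnight and capture on protein G beads. Include RNase H-treated controls to establish specificity.
- Measure percent input at TFF1 and GREB1, with RPL13A as positive and SNRPN as negative.

You'll need genomic primers that don't span your restriction sites. Confirm induction in parallel using intronic primers, since mature mRNA lags.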